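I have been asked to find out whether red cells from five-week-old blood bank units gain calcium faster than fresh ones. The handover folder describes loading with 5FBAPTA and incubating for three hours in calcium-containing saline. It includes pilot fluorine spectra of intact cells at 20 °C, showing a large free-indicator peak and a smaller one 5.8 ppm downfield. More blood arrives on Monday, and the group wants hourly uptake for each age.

The natural first move is to take the smaller peak's share of the two. I would undercount that way, because some calcium-loaded indicator apparently sticks to hemoglobin and vanishes from cold spectra, taking perhaps a third of the chelated calcium along. The pilots probably give only minimum values.

On Monday I will treat both batches with CO and load 4 mmol of ester per liter of cells for 100 minutes at 37 °C. At zero and three hours, I will wash samples in calcium-free saline and freeze-thaw them. Above all, I must collect relaxed lysate spectra at 37 °C and fit the broad hump near 7.3 ppm, P, alongside the free and bound peaks, F and B.

A potassium 5FBAPTA spike will give me total chelator per liter of cells, C. Chelated calcium is then C × (B + P)/(F + B + P), and its rise divided by three is net hourly uptake.

Support for the hump's identity and size is limited, so I will measure it in both batches and check that ionophore enlarges it.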